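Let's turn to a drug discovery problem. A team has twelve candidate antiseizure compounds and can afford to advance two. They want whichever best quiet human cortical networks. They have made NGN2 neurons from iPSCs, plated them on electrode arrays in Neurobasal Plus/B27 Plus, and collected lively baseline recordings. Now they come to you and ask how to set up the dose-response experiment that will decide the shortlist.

Have them grow the screening batch in standard Neurobasal with retinoid-free B27 for seven days after replating, and bring in Plus only afterward. Why start there, when they asked about drugs? A compound's effect depends on the channels and receptors a neuron expresses, and those vary by region. Plus given immediately steers young NGN2 neurons toward posterior fates. They still fire, so you could fit beautiful curves and rank compounds on the wrong cells.

They also need a forebrain identity to preserve. That means six days of BMP, MEK and WNT inhibition with LDN193189, PD0325901 and IWP2, finished before the two days of doxycycline.

Only a few lines support this approach, so have them compare sister wells given Plus at once, a week late or never. At two weeks, they want plentiful FOXG1 and TBR1 with little HOXA1. Even then, "telencephalic" is a safer label than "cortical."

Now they can dose. Wait for network bursting, allowing about seven weeks, normalize each well to its baseline, and rank the compounds against vehicle controls.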